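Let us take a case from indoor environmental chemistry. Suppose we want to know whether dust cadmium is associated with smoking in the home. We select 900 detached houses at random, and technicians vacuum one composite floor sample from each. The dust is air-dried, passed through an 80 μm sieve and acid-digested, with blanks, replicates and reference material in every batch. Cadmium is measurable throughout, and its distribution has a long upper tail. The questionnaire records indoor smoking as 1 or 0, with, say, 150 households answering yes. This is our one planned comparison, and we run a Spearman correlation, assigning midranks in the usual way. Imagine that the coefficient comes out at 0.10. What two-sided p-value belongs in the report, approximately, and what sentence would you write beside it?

My first thought is that the smoking variable has almost no ranks to offer, since 750 houses share one midrank and 150 share the other. Could so many ties manufacture significance? Those midranks are just a linear recoding of 0 and 1, so the coefficient is the correlation between cadmium rank and group membership. With group sizes fixed, that depends only on the smoking homes' rank sum, which is the Mann-Whitney statistic. The two tests therefore use the same information and have identical permutation p-values.

I can check the approximations side by side. For Spearman, t is 0.10 times the square root of 898/0.99, or about 3.01. For Mann-Whitney, the same coefficient implies a gap of about 70 between the groups' mean ranks, against a standard error of about 23, giving z of about 3.00. The approximation could suffer with only a handful of smoking homes, but 150 is ample. The long tail does no harm either, because even the most contaminated house can rank no higher than 900.

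I also wonder whether the ties cap the coefficient enough to distort its apparent size. With one house in six reporting smoking, perfect separation would give only about 0.65. Still, 0.10 is far below that ceiling. It means that a randomly chosen smoking home has more cadmium than a randomly chosen nonsmoking home about 58% of the time, against 50% with no association.

I would report a two-sided p of about 0.003 and write: "Dust cadmium tended to be slightly higher in homes reporting indoor smoking (150 of 900 homes; Spearman's rho = 0.10, two-sided p ≈ 0.003), a weak, unadjusted association that does not by itself identify smoking as the source."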